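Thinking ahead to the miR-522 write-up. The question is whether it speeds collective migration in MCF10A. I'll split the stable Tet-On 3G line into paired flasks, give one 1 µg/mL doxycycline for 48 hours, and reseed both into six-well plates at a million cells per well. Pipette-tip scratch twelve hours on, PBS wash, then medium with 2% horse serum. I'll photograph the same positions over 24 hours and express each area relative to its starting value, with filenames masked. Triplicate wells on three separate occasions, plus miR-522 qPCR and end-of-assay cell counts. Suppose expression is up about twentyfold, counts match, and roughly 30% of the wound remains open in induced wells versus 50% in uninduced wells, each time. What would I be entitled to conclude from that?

Your induced wells would have closed 70% of the wound against 50%, so any alternative explanation has to produce about 1.4 times as much closure on all three occasions.

The first candidate is doxycycline itself, since only the induced cells receive it. It can inhibit matrix metalloproteinases and mitochondrial translation, and some metabolic change is possible at 1 µg/mL. However, this is a routine induction dose, below those generally needed for substantial metalloproteinase inhibition, and these actions would more plausibly slow closure than accelerate it. To explain your result, the drug would need to speed the sheet by about 40% on its own. That is unlikely, and any slight inhibition would mean you are underestimating the microRNA's effect.

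The second is that extra cells fill the gap. You reseed equal numbers after induction, reduce the serum and finish with matching counts. Whole-well counts could miss a little extra division at the wound edge, but it is hard to see that supplying another fifth of the wound area within a day. Starting width also affects percentage closure, but the induced scratches would have to be consistently about 30% narrower, which is unlikely with the same tips and easily checked in your first images.

You would be entitled to conclude that inducing miR-522 about twentyfold speeds collective wound closure in this MCF10A line under these conditions, with faster migration rather than increased cell number the best explanation. Report it as 70% versus 50% closure at 24 hours, and state that the comparator was uninduced cells. An empty-vector Tet-On line with and without doxycycline would formally exclude a drug effect, and I would expect it to leave your conclusion intact. Keep the claim to overexpression, since the experiment doesn't test whether endogenous miR-522 is needed for migration.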